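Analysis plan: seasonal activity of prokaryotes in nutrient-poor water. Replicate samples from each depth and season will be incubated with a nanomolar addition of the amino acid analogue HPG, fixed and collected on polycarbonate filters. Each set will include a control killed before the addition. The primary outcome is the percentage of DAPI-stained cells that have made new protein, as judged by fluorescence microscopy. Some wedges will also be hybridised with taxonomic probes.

Faint cells will determine this outcome, so wedges will undergo copper click labelling unembedded, with 5–10 µM fluorescent picolyl azide for 30 minutes. Standard azide would miss about half the active cells, and prior embedding would roughly double background. Agarose will be applied only after clicking and washing, where hybridisation requires it. Cells will then be transferred to slides coated with 3% gelatine, reducing background about threefold. The positivity threshold will admit under 2% of killed cells. Because this combined workflow is unvalidated, a pilot will check cell and signal retention.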